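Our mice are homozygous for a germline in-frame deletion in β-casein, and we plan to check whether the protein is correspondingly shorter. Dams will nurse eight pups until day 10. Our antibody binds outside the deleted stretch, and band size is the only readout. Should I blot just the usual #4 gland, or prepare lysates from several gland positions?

Best answer. Losing the epitope would be the usual fear, but yours lies outside the deletion.

You would be letting one site speak for several, which goes wrong when the sites can differ in the property being asked about. That happens with involution: thoracic #3 can regress and make less β-casein while #4 markers remain normal, so #4 alone can miss the reason for underweight pups.

Such a difference could exist in your dams, but it would change how much protein a gland contains. The deletion is the same in every gland, and you are asking only about size. Use #4, remove its lymph node, and run the lysate beside wild-type #4 on a gel that resolves the expected shift.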